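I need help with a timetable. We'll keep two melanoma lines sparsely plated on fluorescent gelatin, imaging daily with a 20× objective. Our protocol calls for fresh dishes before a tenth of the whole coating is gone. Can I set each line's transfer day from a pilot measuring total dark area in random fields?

You're summing different kinds of damage, which can bury a change in one, just as averaging touch and ownership ratings can hide lost ownership of a rubber hand. On gelatin, distant degradation, probably from vesicle-borne protease, can change much more than degradation under cells. Studying that requires separate counts, normalisation to cell-free area and tracking on the same gelatin.

But dilution misleads only when you need to know about a component. Your limit concerns the whole coating, and a hole uses up the same area wherever it lies. Go ahead with the total. Plot the dark percentage daily at your working density, and schedule each transfer before it reaches ten percent.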